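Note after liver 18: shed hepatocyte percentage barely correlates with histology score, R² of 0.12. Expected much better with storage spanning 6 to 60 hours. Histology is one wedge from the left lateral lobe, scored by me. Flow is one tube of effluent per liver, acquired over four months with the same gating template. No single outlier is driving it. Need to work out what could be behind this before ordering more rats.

My best bet is when the effluent was collected. In the first effluent, hepatocyte share can rise with moderate storage and fall with long storage, because the worst livers yield their intact cells later in perfusion. A linear R² would hide that. Tubes caught at different points aren't comparable either, and a percentage also moves with residual blood and other shed cells. One wedge may miss patchy injury, and H&E shows little after cold storage without reperfusion. Drift under a fixed gating template comes next.

I'll first check which fraction each tube was and plot each measure against storage time, since the one that fails to track it is the main suspect. If shedding rises and then falls, high LDH or ALT in saved effluent would expose severe injury behind the low counts. Then I'll plot the flow residuals against acquisition date and collection timing, regate against each day's controls, and recalculate without blood cells.

For histology, I'll have the slides coded, rescore them alongside a second reader, and cut other lobes if I kept any. Poor agreement between readers means tightening the rubric, while disagreement between lobes means more sampling.

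No more rats until that's done. Then I'll pilot three livers each at short, middle and long storage, checking whether perfusate recirculated for three hours ranks them better than a fixed opening flush, adding counting beads for cells per gram, and sampling three lobes. If histology stays flat, I'll use enzyme release and oxygen uptake on reperfusion as the reference.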